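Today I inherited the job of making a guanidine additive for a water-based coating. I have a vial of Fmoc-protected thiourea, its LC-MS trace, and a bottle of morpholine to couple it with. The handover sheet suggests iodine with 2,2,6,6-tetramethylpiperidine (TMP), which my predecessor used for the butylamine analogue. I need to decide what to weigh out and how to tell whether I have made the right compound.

My amine is secondary this time, so even bulky TMP could steal the carbodiimide and form its own adducts. Using less would still leave it competing. I will substitute N-ethylmorpholine, which is tertiary and gives no stable adduct. I can afford 10–20 equivalents, since excess favors coupling and leaves Fmoc alone. To morpholine (1.1 equivalents) in dry dichloromethane, I will add iodine (1.2), the base and then thiourea (1.0). The precedent covers only morpholino nucleosides, so I will start small and look for thiourea + morpholine − 33.99 Da.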